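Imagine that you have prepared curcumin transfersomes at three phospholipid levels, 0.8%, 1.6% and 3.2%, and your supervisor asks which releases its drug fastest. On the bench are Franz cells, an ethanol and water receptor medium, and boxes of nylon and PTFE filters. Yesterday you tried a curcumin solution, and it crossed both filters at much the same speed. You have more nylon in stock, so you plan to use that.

What did yesterday's run tell you? It told you how those filters behave when no vesicles are present. Add vesicles, and they may associate with one material and hold drug back. The lean formulation may be unaffected while the rich one slows severalfold, which can turn your ranking upside down. And please don't choose the filter that best separates solution from formulation. An interfering filter can win that contest precisely because it interferes.

So the first step matters most. Put all three formulations on both materials, at matched pore size, with about six replicates. Whatever else you trim, keep the 3.2% formulation. Your control is curcumin at the same concentration in the formulations' own solvent.

Second, soak the filters in receptor medium. Even hydrophobic PTFE can be usable after an hour in 50% ethanol, although plain buffer may fail to wet it.

Third, sample for about eight hours and compute Q = (CV + vS)/A. C is the present concentration, V the receptor volume, v the sample volume, S the sum of previous concentrations and A the area. Fit the straight stretch against the square root of time. Your slope is the rate. Square the horizontal intercept, and you have the lag.

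Fourth, chop up every used filter, sonicate it for 15 minutes in ethanol and measure the curcumin it kept.

Fifth, for each donor, divide the rate on one material by the rate on the other, and attach a confidence interval. If that ratio moves with composition beyond replicate scatter, or the order flips, at least one filter is shaping your answer.

Sixth, reject a filter that shows slower release, longer lag and higher retention together. Favor short lags and low retention across the whole series. There are no universal cutoffs.

Finally, faster need not mean truer, so test the receptor for lipid in case vesicles crossed or broke apart. The evidence here is narrow, so repeat this whenever your drug or medium changes.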